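A hasty reader would dismiss a fatty acid as irrelevant if feeding it failed to rescue lipid-deficient worms. Yet its methyl ester can work at the same dose, possibly because that form passes through membranes more readily.

Similarly, a reagent aimed at a transporter's inward-facing cysteine can inhibit binding only partly, although plenty is supplied. Opening the membrane with enough detergent reveals the full effect. In each case, the dose offered need not be the dose received.

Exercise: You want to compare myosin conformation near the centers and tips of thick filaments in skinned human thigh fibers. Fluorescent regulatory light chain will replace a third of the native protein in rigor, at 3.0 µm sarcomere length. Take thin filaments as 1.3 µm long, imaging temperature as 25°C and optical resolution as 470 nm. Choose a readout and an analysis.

Solution: Sites behind different amounts of obstruction may receive different doses from one bath. The light chain corresponds to the lipid or reagent, and overlapping filaments to the membrane. Overlap starts 1.5 − 1.3 = 0.2 µm from the M-line, so heads beyond that may be underlabeled and wrongly judged structurally different.

Rabbit psoas at about 2.6 µm has the same boundary and can be brightest in the central P-zone. Crowding probably counts for more than any loosening of light chains by strain. Results differ among laboratories, so treat this as a prediction to check in human fibers.

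More detergent won't open a protein lattice, so handle the bias in analysis. Fit a separate density for each zone, including measured blur and a starting value of 10% nonspecific binding, and compare with uniform labeling. From four polarization combinations, obtain the intensity-normalized order parameter P2 = (3⟨cos²θ⟩ − 1)/2, where θ is the probe's angle to the filament axis. Compare zones by P2, checking that differences survive both density assumptions.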